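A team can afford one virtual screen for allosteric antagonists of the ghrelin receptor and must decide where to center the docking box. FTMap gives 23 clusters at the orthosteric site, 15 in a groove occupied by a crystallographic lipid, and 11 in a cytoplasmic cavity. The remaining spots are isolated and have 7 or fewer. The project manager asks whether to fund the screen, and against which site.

GPCR allosteric pockets can bind potent ligands even when their main hot spot holds just 7 to 13 clusters.

**Does scoring below 16 justify canceling?** No. That soluble-protein cutoff discards many real sites inside GPCRs.

**How should the team select sites?** They should take the structure's three highest FTMap hot spots, add pockets reaching the top three once same-cavity neighbors within about 5 Å are summed, and include FTSite's three best predictions.

**Where should the box go?** The cytoplasmic cavity is the provisional choice, since it ranks third, behind only orthosteric and lipid sites.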